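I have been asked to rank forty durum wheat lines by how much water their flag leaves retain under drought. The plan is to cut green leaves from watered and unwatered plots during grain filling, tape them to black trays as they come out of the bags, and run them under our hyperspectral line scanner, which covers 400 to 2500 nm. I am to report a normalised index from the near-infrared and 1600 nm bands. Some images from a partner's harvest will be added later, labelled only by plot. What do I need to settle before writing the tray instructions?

The camera will see whichever side lands upward, so I need to settle that first. In a leaf clip, the lower face of a durum flag leaf reads wetter on 1600 nm indices, even though the upper face reflects less in the strong water bands near 1400 and 1900 nm. I should allow for the same under a camera. A line whose leaves mostly landed upside down could climb my ranking without holding any more water.

First, I will have every leaf taped upper face up, with the face recorded for each image. The index, (NIR − R1600)/(NIR + R1600), where NIR and R1600 are the two reflectances, responds well to water regime and is worth keeping.

Second, I will ask the partner how their leaves are mounted. If the faces are mixed or cannot be established, I will fit the PROSPECT 5 leaf model to each leaf's spectrum and use equivalent water thickness, its estimate of water per unit area. In clip spectra of these leaves, it separates irrigated from rainfed plants with no detectable face effect.

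Third, I will see how both measures behave on our scanner. I will image both faces of about 20 leaves from the wettest treatment and 20 from the driest. For each measure, I will average the lower-minus-upper differences and set that against the treatment difference. If the face gap is a meaningful fraction of it, I cannot mix faces on that measure.

Fourth, if the breeders want absolute water content, I will check a subset against (fresh mass − dry mass)/area, since two faces can agree and both be wrong.

My own trays will be ranked on the upper-face index. Images of unknown orientation will join a separate ranking on equivalent water thickness once it passes the paired check.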